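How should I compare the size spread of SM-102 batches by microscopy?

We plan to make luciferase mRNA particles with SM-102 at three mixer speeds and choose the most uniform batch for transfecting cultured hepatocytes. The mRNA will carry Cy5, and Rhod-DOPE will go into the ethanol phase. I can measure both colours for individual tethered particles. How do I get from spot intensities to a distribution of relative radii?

Start with the cube root of each spot's rhodamine intensity relative to its batch median. In MC3 mRNA particles formed at pH 3.0, premixed Rhod-DOPE reports volume, and cargo per unit rhodamine barely changes with size. Taking the square root, as you would for a shell label, stretches a twofold radius range to nearly threefold.

That scaling is unproven for SM-102, so test it in your images:

1. Correct both channels for bleed-through and, if you use TIRF, evanescent decay.
2. Set aside spots with very little Cy5.
3. Plot log rhodamine on the vertical axis against log Cy5.

Provided loading is uniform, a slope near 1 indicates volume and one near 2/3 indicates area.

For a dedicated area channel, the first thing to try is exchanging 0.35 mol% of your PEG-lipid for Atto-488-DMPE-PEG. It reports area in MC3 particles with 0.7 mol% total DMPE-PEG, and the same plot will test it in yours.

Rank your batches using cube roots if the rhodamine slope is near 1, and switch to square roots if it is near 2/3.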